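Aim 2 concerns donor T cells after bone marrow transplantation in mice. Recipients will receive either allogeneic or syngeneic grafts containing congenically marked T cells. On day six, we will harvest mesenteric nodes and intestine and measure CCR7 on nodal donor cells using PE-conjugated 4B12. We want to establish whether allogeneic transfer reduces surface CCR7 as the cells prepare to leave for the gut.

The primary comparison will use acid-washed cells alongside mock-washed cells from the same recipient. The two grafts may produce different nodal chemokine levels, and CCL19 sitting on CCR7 can obstruct 4B12. With a routine stain, cells under a strong retention signal could therefore be scored as departing effectors. This bias could account for the whole difference between arms.

1. **Validate the wash.** Not every laboratory finds this masking, so confirm that CCL19 added on ice lowers staining of spare control cells. Test 15, 30, 45 and 60 seconds of acid. Select the briefest treatment that recovers the signal and leaves viability, lineage and congenic markers, and unloaded cells' CCR7 intact.
2. **Pair the samples.** Prepare acid and mock portions from every recipient in both arms, each with its own fluorescence-minus-one control. Work on ice with no warm rest, which would let ligand dissociate and receptors recycle.
3. **Strip before staining.** Expose the acid portion to ice-cold 0.2 M acetic acid containing 0.5 M NaCl, and the mock portion to neutral buffer. At the selected time, flood both with cold buffered medium and wash twice.
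4. **Stain uniformly.** Use one cocktail with viability dye, keeping it cold if brightness permits.
5. **Quantify.** In matched donor subsets, obtain the background-subtracted median, S. Present both values per recipient, with 1 − S(mock)/S(acid) as an approximate index of masking. Test whether the acid-minus-mock change differs between arms.
6. **Interpret.** Recovery of allogeneic cells to the washed syngeneic level favors occupancy. If the arms meet because syngeneic staining drops, suspect acid injury. Follow any persistent deficit with permeabilized staining and Ccr7 mRNA, because stripping cannot expose internalized receptor and several mechanisms may coexist.
7. **Corroborate.** Assay CCL19 in the nodes. Count donor cells in nodes and intestine, since occupancy alone does not establish where cells stay.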